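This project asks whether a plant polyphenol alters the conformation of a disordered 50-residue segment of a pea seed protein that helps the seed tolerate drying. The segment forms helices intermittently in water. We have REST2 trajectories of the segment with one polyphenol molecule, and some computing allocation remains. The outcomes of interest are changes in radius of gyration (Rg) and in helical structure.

**Reference.** The remaining allocation will fund a polyphenol-free simulation matched in force field, box, temperature ladder and length. Unbound frames will not serve as the control, because even well-behaved runs can leave them approximately 1 Å too expanded, which could explain an entire apparent compaction.

**Size.** Unscaled-replica frames with any intermolecular heavy-atom pair within 6 Å will count as bound. We will report bound and all-frame mean Rg minus the reference, propagating blocking errors in quadrature. Differences within error will be recorded as undetected.

**Diagnostic.** Because the offset is not established for seed proteins, we will report unbound minus reference Rg and test any mismatch with independent repeats.

**Helicity.** Compact helical conformers may accumulate without moving mean Rg, so we will always calculate Sα = Σ(1 − x⁸)/(1 − x¹²), where x is each six-residue window's ideal-helix RMSD divided by 0.8 Å. On maps of −RT ln P(Rg, Sα), thresholds will sit just above the reference's main Sα minimum and around the compact basin. We will compare bound and reference populations, vary both thresholds, and treat shifts as model predictions.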